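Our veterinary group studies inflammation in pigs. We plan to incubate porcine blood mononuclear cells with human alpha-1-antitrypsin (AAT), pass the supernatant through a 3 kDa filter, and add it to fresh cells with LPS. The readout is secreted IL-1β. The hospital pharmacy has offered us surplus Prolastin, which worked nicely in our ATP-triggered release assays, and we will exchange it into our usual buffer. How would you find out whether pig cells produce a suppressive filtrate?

Obtain Zemaira too, because a negative result with Prolastin would say little about pigs. With human cells, filtrate activity tracks AAT's free Cys232 thiol. Zemaira's purification includes a reducing step, whereas Prolastin is thiol-poor and should give roughly no suppression. Buffer exchange cannot uncap the cysteine. Your ATP experience misleads here, since that assay favors oxidized AAT.

First, run a fluorimetric thiol assay on each exchanged lot. Divide blank-corrected thiol molarity by protein molarity, taking 4 mg/ml as 77 µM, to get thiols per molecule.

Next, treat cells with 4 mg/ml AAT for 30 minutes without serum, filter, and measure filtrate thiols immediately. Culture fresh cells in each filtrate with 1 µg/ml LPS for six hours, comparing products within animals. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates, all of which should be inactive.

The human evidence is limited and may not extend to pigs, so run human cells with the thiol-rich lot as a reference. Choose your animal numbers from a porcine pilot with that lot.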